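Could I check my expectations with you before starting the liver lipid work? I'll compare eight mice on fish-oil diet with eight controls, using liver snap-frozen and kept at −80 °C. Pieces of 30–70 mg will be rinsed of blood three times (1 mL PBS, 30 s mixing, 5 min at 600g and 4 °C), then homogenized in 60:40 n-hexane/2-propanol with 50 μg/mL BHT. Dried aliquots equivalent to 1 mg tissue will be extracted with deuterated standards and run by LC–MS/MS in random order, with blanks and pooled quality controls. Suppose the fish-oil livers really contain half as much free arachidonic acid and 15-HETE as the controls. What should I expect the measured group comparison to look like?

Free arachidonic acid and 15-HETE are lipophilic, so in liver they sit mostly in membranes or on binding proteins. Cold PBS without albumin is a poor solvent for them, whereas hexane/2-propanol extracts them well, with BHT limiting oxidation.

I do wonder about three rinses, since anything leached then is lost before your standards go in. But these are pieces a few millimetres across, in cold buffer for under twenty minutes, and bound lipids will barely diffuse out of the interior in that time. You should mostly lose blood and a little material from cut surfaces. To distort the comparison, the rinses would have to remove substantially different fractions of the same molecule from the two groups, and I see no reason for that. Losing, say, 10% from both leaves the ratio untouched.

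So I'd expect the fish-oil livers to measure about half the control values for both compounds. Individual mice will scatter, probably more for 15-HETE, but eight per group should ordinarily reveal a twofold difference.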